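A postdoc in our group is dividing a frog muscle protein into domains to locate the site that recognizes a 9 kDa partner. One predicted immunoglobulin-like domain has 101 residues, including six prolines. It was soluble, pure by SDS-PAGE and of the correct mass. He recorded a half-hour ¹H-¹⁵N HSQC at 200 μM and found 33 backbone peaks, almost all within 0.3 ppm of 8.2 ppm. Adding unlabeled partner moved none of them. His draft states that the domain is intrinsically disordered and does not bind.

Neither claim follows yet from these data. If the domain folds but assembles into large particles, its ordered residues will be too broad to see. The surviving peaks would come from loose ends, loops or a little unfolded protein, and they might not respond to binding elsewhere. A clear solution, a clean gel and a correct mass do not exclude this.

The folding claim needs a new spectrum of dilute protein in CHAPS. His target is the residue count less the prolines less one, or 94 peaks. He should first lower the concentration to about 20 μM. Sensitivity is proportional to concentration and to the square root of the number of scans, so matching his original run would take about 50 hours, although narrower lines may make less time sufficient. He should then raise CHAPS in several increments to about 10 mM, at constant pH and temperature, recording how many total and dispersed peaks are visible just above the noise. Both concentrations are initial guesses, and the combination deserves a try even if dilution alone does nothing.

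He should work in the mildest condition that comes close to 94. Recovery of many dispersed resonances would point to a folded, aggregation-prone domain worth keeping, with any intense central signals possibly reflecting leftover aggregates. Only a nearly full set of narrow peaks that stays clustered would favor disorder and justify examining boundaries, cofactors and any disulfides. Experience with this procedure is slight, so he should measure particle size by light scattering too.

The binding claim needs the labels swapped. Simply repeating the titration in CHAPS could miss an interaction that the detergent weakens. He should record the ¹⁵N-labeled partner without detergent, add a modest excess of unlabeled domain, and measure peak heights and positions. A partner caught on a large particle may simply lose its signals. Finally, he should repeat this with a domain known not to bind, and compare affinities of longer fragments containing or lacking the suspect domain, because aggregates can capture proteins nonspecifically.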